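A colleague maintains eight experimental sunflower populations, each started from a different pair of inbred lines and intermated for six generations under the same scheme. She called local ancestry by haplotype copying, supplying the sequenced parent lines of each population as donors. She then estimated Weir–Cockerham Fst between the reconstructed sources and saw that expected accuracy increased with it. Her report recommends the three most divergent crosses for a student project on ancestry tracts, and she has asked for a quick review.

The recommendation is reasonable and can stand.

With a ranking like this, a reviewer should ask how the donors relate to the sources. When ancestors are unknown and modern panels substitute for them, each panel may be about equally related to both. Large source Fst then promises resolution that the model cannot deliver, and the panel contrast Rst is a somewhat better guide.

Here the donors are the actual parents. Every segment descends from a line that the model can copy directly, so there is no gap between the sources and their representatives. Each cross also began with equal parental contributions and followed the same breeding schedule. More divergent parents should therefore yield clearer tracts, and a separate analysis of panel contrast is unnecessary.

She should keep her plot and pass the three crosses to the student. Her methods paragraph needs only the usual details, confirming that Fst used site-specific counts and a ratio of sums across sites, and stating that accuracy was estimated from the model's ancestry probabilities.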